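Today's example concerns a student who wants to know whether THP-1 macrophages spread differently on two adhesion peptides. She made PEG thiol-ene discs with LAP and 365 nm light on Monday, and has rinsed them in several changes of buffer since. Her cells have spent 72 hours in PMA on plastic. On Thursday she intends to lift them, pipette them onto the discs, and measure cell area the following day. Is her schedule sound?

She should go ahead and seed the same number of live macrophages on every disc. That means lifting them gently, counting with a viability dye, and dividing one suspension between the two peptides. The next day she can image randomly chosen fields and record both the number of live attached cells and their areas, treating each disc as a replicate.

When would we change this order? We would change it if the cells had to sit in the precursor while it cured. THP-1 macrophages matured on plastic can survive photoencapsulation poorly, possibly because they are sensitive to free radicals. For that job, you would embed monocytes and then give them 200 nM PMA for 72 hours. Laboratories differ on this effect, so you would also check it with a live/dead stain in your own gel.

But look at her calendar. Polymerization ended on Monday, and the cells arrive on Thursday, on a rinsed surface. They are never encapsulated, and the radicals are long gone. Differentiating one batch beforehand gives both peptides the same starting population, just as she wants.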